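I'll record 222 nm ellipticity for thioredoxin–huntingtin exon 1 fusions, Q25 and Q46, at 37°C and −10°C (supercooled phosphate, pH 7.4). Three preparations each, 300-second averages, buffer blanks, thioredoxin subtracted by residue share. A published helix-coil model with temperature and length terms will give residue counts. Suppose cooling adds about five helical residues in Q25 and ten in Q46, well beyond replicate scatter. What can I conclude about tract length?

Let's size the signal first. A helical residue contributes roughly −35,000 to −40,000 deg cm² per dmol at 222 nm. Five extra residues, spread over the 21 added glutamines, mean roughly −9,000 per glutamine on cooling.

Could something other than helix supply that? Cold disordered chains favour polyproline II, but this makes 222 nm ellipticity more positive, and the model's coil temperature term approximately covers it. The proline-rich region is also common to both constructs. Beta-rich aggregation of Q46 has the right sign, but would need to convert a substantial part of the tract within the measurement. That is unlikely in fresh, dilute fusion protein, and recovery on rewarming would check it cheaply. Imperfect model parameters could shift the counts by a residue or two, but would tend to move both together.

Now we take the supposedly inert ingredients. Phosphate can acidify sharply when it freezes, but supercooled liquid changes pH only slightly, and ice would be obvious optically. Cooling changes the solution's density and the cuvette's path length negligibly, while blanks handle the background. Thioredoxin is very stable and should remain folded. Each fusion carries exactly one copy, so with correct residue weighting and matched temperatures, an error in its reference largely cancels between constructs. It might influence the adjacent helix, but the junction is identical in both.

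We can conclude that, in these fusions, the longer tract supports more cold-induced helix, about twice the gain, with the counts being model-based ensemble averages. Since 5/25 and 10/46 are both about 0.2, the gain is roughly proportional to tract length and does not by itself show a pathogenic threshold or greater helicity per glutamine. The extra helix plausibly extends into the glutamines, although this measurement cannot locate it, and the cooling increments alone do not tell us the difference at 37°C.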